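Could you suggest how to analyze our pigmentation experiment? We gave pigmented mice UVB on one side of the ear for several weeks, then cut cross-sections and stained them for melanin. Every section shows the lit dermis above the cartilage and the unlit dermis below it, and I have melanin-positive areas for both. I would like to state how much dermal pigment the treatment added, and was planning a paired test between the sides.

Your reference is the unlit dermis of an irradiated ear, which can lose melanin as the lit side gains it. If their sum holds steady, your paired difference doubles the real gain.

Add matched sham-irradiated mice, and stain and threshold both groups together. Measure dermal melanin area per millimeter of ear length, averaged per animal. Divide treated by sham means for the lit side, the unlit side and their sum, with confidence intervals. Say pigment was added overall only if the sum rises. Evidence for the loss comes from one laboratory, so check your own unlit side.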